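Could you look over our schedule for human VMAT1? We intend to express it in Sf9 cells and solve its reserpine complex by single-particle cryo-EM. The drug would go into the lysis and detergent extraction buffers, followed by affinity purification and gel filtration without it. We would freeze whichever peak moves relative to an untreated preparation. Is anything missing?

Add a final incubation of the purified protein with 100 µM reserpine, on ice for 2 hours. A moving peak demonstrates neither binding nor oligomerization. With truncated human VMAT2 made in Pichia, extraction-only reserpine produces a larger species containing host oxidase and empty transporter, which then accepts drug without a proton gradient.

Findings vary among laboratories, so treat this as the starting recipe for insect-cell VMAT1. Quantify drug per transporter in each peak by LC-MS before and after incubation, removing free drug and subtracting micelle background. Freeze the material that proves occupied.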